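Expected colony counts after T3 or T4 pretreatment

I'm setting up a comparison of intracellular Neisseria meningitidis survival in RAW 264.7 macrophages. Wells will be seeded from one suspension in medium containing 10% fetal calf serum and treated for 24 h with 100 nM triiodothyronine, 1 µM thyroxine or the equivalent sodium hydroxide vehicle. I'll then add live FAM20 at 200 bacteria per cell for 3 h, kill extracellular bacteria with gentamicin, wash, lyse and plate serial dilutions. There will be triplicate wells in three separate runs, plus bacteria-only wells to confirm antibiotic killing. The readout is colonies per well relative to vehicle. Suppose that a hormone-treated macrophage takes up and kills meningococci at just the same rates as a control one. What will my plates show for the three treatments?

Colonies per well reflect the number of macrophages retained, the bacteria each takes up, and the fraction surviving until lysis. The supposition fixes uptake and killing per cell, so a difference between treatments would have to come from cell number or recovery.

Thyroid hormones could alter proliferation or survival during pretreatment and infection. Extra macrophages would shelter more bacteria from gentamicin and give more colonies, which would look like poorer killing rather than better. At 200 bacteria per cell, the inoculum is unlikely to be limiting, so counts should roughly follow cell number. A twofold difference would require a whole extra doubling in about a day, or the rescue of a monolayer that otherwise loses half its cells. RAW 264.7 cells are transformed and already divide rapidly in 10% serum, which leaves little room for such acceleration. The infection may damage some cells, but nothing here suggests strongly unequal losses. A rough expectation is a difference of no more than 10–20%, within the usual scatter of dilution plating. Counting attached cells in parallel infected wells would confirm this.

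A direct effect on the bacteria or on gentamicin is also unlikely. These hormone concentrations are not expected to be antibacterial, the sodium hydroxide is matched and buffered by the medium, and the bacteria-only wells test extracellular killing. Any loss of meningococci during lysis should affect all three treatments proportionally.

The plates should therefore show about the same colony counts for vehicle, T3 and T4, with both hormone-to-vehicle ratios near 1 and essentially no colonies from the gentamicin-treated bacteria-only wells. Absolute counts may vary between runs, but neither hormone should produce a substantial, consistent shift.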